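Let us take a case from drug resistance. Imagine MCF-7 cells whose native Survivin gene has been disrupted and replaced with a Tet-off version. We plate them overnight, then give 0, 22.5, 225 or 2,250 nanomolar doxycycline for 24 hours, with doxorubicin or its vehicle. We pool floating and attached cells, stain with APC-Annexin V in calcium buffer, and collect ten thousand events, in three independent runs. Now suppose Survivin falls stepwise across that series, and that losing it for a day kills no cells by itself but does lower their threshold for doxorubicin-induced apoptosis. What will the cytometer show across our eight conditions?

Let's start with what the detector sees: red-excited fluorescence from APC-Annexin V bound to accessible phosphatidylserine. Doxorubicin is fluorescent too, so could it supply that signal? It absorbs mainly blue-green light and is barely excited by the roughly 640 nm laser. Any contribution should be small beside a true Annexin-positive population, and unstained, drug-treated cells will show us its size.

Could the cells hide their apoptosis? MCF-7 cells lack caspase-3, which reduces DNA fragmentation and can slow death. However, they retain caspase-7 and can still expose phosphatidylserine. We may see modest percentages at 24 hours, but the deficiency is shared by all eight conditions. We also keep the floating cells and supply calcium, so dying cells should be collected and stained.

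Now let's imagine Survivin loss did nothing. Could doxycycline produce a trend by itself? It can inhibit mitochondrial translation, but our doses are about 10, 100 and 1,000 ng/mL. Only the highest approaches the range where that matters, and one day's exposure is unlikely to shift killing much, let alone across the lower doses. Without sensitisation, we would expect two approximately flat rows: a vehicle baseline that includes harvesting damage, and a higher doxorubicin row.

Under our supposition, then, the four vehicle conditions should show similar, low Annexin-positive fractions. Doxorubicin without doxycycline should raise that fraction somewhat, and it should climb further at 22.5, 225 and 2,250 nM as Survivin falls, though the steps need not be equal. We are counting early apoptotic and already dead cells together, and the widening gap between doxorubicin and vehicle is the sensitisation we expected.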